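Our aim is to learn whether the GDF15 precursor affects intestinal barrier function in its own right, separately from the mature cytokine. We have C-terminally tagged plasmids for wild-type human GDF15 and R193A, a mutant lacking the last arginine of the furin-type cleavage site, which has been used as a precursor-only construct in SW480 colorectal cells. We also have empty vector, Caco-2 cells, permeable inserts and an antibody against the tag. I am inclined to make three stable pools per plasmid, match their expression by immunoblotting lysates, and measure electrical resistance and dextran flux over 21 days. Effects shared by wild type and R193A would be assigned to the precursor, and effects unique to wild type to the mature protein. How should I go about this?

Assigning shared effects to the precursor requires that R193A release essentially no mature GDF15 in Caco-2 cells. The cleavage region contains several closely spaced arginines, and furin and related convertases recognise short basic motifs, so removing one arginine can leave a neighbouring site usable. Other proteases can also process the precursor outside the cell. Behaviour in SW480 therefore need not carry over to Caco-2, whose protease repertoire changes as it differentiates over your 21 days.

Would your blots catch this? Mature GDF15 is efficiently secreted, so lysates mostly show precursor whether or not cleavage occurs. Both constructs could look perfectly matched while both release cytokine into the medium. If a modest amount were enough to change the barrier, you would see a shared effect and wrongly credit the precursor. Fortunately, your C-terminal tag stays with the mature portion, so your antibody can distinguish the two forms by size.

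Caco-2 cells also make their own GDF15, but that background is present in the empty-vector pools, so it mainly risks blunting a response. The tag is common to both constructs and should not create a difference between them. Integration sites and selection will vary between pools, but three independent pools, each treated as one replicate, reasonably cover that. Residual cleavage is the concern your comparisons cannot resolve, and I consider it a substantial risk, though not a certainty.

Hold off on the stable pools until you have tested processing. Transiently express all three plasmids in Caco-2 and run reducing anti-tag blots of concentrated medium beside lysates, looking for precursor near 35–40 kDa and mature protein near 13–15 kDa, with diluted wild-type medium to set your detection limit. If R193A yields a mature band, disrupt the whole basic cluster and retest. Then run your barrier experiment with the construct that passes, repeating the blot on apical and basolateral media early and at day 21. Attribute shared effects to the precursor only if those media remain clear of tagged mature protein.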